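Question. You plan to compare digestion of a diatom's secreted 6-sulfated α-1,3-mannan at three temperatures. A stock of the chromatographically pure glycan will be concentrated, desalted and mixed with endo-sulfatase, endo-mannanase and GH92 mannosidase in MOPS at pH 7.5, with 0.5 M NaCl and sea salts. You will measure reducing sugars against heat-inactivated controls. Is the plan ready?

Model answer. Concentrating a sample before an enzyme assay invites caution, since it can also concentrate things that obstruct the enzymes. Diatom medium handled this way can give no digestion at all, probably because of other retained polymers, and its negatives are inconclusive until the mannan is enriched by anion exchange.

Such interference requires something to accompany the substrate. This stock is already pure, and purified mannan needs no further cleanup.

The plan is ready. Digest directly at each temperature and subtract the matching control. The reducing-sugar assay is suitable because it detects mannose-6-sulfate, the main product. An exo-acting sulfatase would be needed only to measure free mannose.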